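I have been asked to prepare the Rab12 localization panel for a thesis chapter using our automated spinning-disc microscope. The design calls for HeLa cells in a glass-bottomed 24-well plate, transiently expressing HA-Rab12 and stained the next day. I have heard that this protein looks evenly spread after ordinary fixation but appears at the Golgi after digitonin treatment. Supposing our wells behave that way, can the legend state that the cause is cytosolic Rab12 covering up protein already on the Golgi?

I can offer that as the leading explanation, but I can't write it as fact. What I can state outright is that HA-Rab12 in transfected HeLa cells is diffuse after direct fixation and shows a Golgi pattern after cold digitonin and washing. Most likely the wash uncovers what was there all along, though the treatment might also allow Rab12 to attach to the Golgi or pull it off other compartments. Labs don't all get the same picture, so I need to see it in this plate.

The order is what counts. Aldehyde locks soluble protein in, so the cells must be opened while still unfixed.

1. I'll make a buffer of 110 mM potassium acetate, 20 mM HEPES at pH 7.2 and 2 mM magnesium acetate, and rinse the live wells twice.
2. With the plate on ice, I'll add 40 µg/mL digitonin in that buffer for 5 minutes. This opens the cholesterol-rich surface membrane and mostly spares the internal ones.
3. I'll rinse once, leave the cells in fivefold-strength buffer for 5 minutes, and rinse again at normal strength. The concentrated wash is optional, so some wells will get ordinary buffer throughout.
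4. I'll fix, then stain for HA and a Golgi marker.

I also need untransfected wells for background and soluble GFP wells to confirm that the cytosol leaves. Directly fixed cells can go in a companion plate, which keeps them off the ice.

Those cells bear most on my legend. Golgi staining in the faintest of them would support a pool that precedes the detergent. If the pattern is missing, lies elsewhere or turns up only in treated wells, I'll need live imaging or endogenous staining before naming a location in intact cells.

Provided the marker overlap holds, I'll show both preparations and write, "Extraction leaves HA-Rab12 at the Golgi, most likely by uncovering an existing pool."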